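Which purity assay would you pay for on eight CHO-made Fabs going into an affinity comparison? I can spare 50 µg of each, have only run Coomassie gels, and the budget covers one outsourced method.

I'd pay for analytical SEC, because aggregates and Fab dimers can inflate apparent affinity through avidity, and SDS gels miss noncovalent ones.

1. Send about 25 µg of each at 0.5 to 1 mg/mL, with a buffer blank, after confirming the minimum volume. Keep the rest for repeats.
2. Request UHPLC SEC with 5 to 10 µg injections, detection at 280 and 214 nm, and the chromatograms.
3. Aim for at least 95% monomer, with under about 2% aggregate if the Fab is the analyte. Repurify any that fail.

Neither SEC nor gels reliably separate Fab from light chain dimers or the heavy chain (Fd) homodimers that some sequences form. Both lower the active concentration, and Fd dimers survive CH1 purification. Choose non-reduced intact LC-MS instead, checking for all three pairings, if your gels suggest an excess of either chain or the preps are freshly SEC-polished.

If your antigen is monomeric, flowing it over captured Fab makes the comparison much less sensitive to purity, and an unusually low Rmax per unit captured flags inactive material.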